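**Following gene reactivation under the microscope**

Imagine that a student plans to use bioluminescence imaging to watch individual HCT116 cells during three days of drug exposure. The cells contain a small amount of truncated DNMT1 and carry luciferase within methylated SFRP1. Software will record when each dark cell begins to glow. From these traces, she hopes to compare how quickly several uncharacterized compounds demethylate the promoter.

A camera, like a plate reader, records expression. These cells can glow with their promoter methylation intact when EZH2, EED or class I HDACs are inhibited, so the onset of light need not mark demethylation.

The student should first compare expression in this line and its parent following 72 hours in vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. Induction by either histone-directed drug warns of such signals. She should then bisulfite-sequence matched treated and vehicle cultures at several times, assigning demethylation rates only from measured declines in promoter methylation.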